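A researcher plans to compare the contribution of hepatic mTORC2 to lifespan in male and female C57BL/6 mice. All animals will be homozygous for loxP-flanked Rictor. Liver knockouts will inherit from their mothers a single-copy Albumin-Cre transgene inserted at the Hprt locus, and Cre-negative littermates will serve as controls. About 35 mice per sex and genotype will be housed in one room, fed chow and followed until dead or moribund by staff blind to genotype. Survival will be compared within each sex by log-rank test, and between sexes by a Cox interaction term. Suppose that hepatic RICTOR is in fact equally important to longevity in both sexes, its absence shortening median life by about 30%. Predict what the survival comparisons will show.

Cre deletes Rictor only in cells that express it, and Hprt lies on the X chromosome. A male carries the transgene on his only X, so essentially all his hepatocytes will lose RICTOR. A female carries it on one of two, and random X inactivation, established before albumin expression begins, will silence it in roughly half her hepatocytes. Maternal inheritance does not prevent this, since preferential silencing of the paternal X persists only in extraembryonic tissues.

Could depletion differ enough to mimic a sex difference? Here it could, because males will have nearly complete liver knockouts while females will have mosaic livers, with many normal cells able to sustain hepatic insulin signalling.

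Male knockouts should therefore show a median lifespan about 30% shorter than controls, with a clearly significant log-rank test. Females will probably show a much smaller reduction, possibly none that is detectable. The Cox interaction may well be significant, depending on how fully the intact cells compensate, and would wrongly suggest that hepatic mTORC2 matters more in males. Blinding and littermate controls cannot correct this.

The researcher should use an autosomal Albumin-Cre, or breed females homozygous for the Hprt transgene, and confirm comparable loss of RICTOR and AKT Ser473 phosphorylation in hepatocytes of both sexes before ageing the cohorts. Both sexes should then lose about 30% of median lifespan, with no interaction expected.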